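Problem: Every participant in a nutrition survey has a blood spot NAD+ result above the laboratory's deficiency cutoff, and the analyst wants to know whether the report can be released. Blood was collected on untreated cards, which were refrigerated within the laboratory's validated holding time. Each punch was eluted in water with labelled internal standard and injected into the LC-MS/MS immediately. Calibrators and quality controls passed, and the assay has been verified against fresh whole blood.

Check the interval between elution and injection first, because it determines whether these readings can be taken at face value. Here each eluate went straight onto the instrument, so the results can be read in the ordinary way.

Falsely reassuring values become a concern when water eluates are stored. Over weeks, even at −20 °C, their NAD+ can double or more, probably through enzymes washed out of the spot. Laboratories that store extracts prevent this by adding two volumes of acetonitrile beforehand or by using guanidinium-coated cards. These eluates had no such storage period.

The remaining storage effect is loss on the card. That pushes values downwards, so it would not lift a deficient participant over the cutoff, and the cards stayed within their validated holding time anyway.

Calculate each concentration from the analyte-to-internal-standard ratio and the calibration curve, compare it with the cutoff, and release the report stating that no participant fell below it. There is no need for a correction factor or repeat collection.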